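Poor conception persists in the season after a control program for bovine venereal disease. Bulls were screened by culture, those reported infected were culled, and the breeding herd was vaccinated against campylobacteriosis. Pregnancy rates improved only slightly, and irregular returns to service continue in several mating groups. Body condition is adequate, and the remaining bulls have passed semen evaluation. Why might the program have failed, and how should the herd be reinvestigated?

My leading suspicion is trichomoniasis. It causes the same irregular returns, Campylobacter vaccine gives no protection against it, and Campylobacter culture will not detect it. First check the original laboratory reports to see whether Tritrichomonas foetus was sought, and how often each bull was sampled.

Next most likely are missed carriers of either infection. A single culture misses many infected bulls, particularly with Campylobacter, which dies readily in transit. Carrier cows, purchases or a neighbor's bull can also reinfect clean bulls. Vaccination may have fallen short too if bulls were omitted, the primary course was incomplete, or boosters were given long before mating.

Also check whether any bull was kept because his isolate was called C. fetus subsp. fetus. Growth on the standard 1% glycine plate does not exclude venerealis, which can tolerate 1.1%. Hold any such bull back and have his isolate typed genetically. Failing that, request several glycine concentrations with typed controls, requiring growth above 1.1% for even a presumptive subsp. fetus call.

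Retest every bull after one to two weeks of sexual rest, taking three preputial scrapings at weekly intervals for PCR for both T. foetus and C. fetus subsp. venerealis, with culture where practical. Agree on transport media and temperatures with the laboratory beforehand, because the organisms have different requirements. Require three negatives to clear a bull, and confirm cultured trichomonads by PCR, since harmless fecal species look similar.

Meanwhile, pregnancy test with fetal aging, and compare results by bull, mating group and cow age. Test cervicovaginal mucus from recently returned cows, plus any uterine discharge or aborted fetuses. Pyometra after service points toward trichomoniasis. Negative cows are weak reassurance, as most clear infection within months.

If T. foetus is found, cull positive bulls and open or pyometra cows, and check local reporting requirements. For campylobacteriosis, cull positive bulls or treat and retest valuable young ones, and vaccinate both sexes, finishing about four weeks before mating. With either, use virgin bulls or artificial insemination, limit mating to 60 to 90 days, and separate clean heifers from exposed cows.

If repeated testing is negative, investigate BVD, including persistently infected animals, and leptospirosis, then Neospora and trace minerals. Watch the bulls working as well, since good semen does not prove they can serve.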